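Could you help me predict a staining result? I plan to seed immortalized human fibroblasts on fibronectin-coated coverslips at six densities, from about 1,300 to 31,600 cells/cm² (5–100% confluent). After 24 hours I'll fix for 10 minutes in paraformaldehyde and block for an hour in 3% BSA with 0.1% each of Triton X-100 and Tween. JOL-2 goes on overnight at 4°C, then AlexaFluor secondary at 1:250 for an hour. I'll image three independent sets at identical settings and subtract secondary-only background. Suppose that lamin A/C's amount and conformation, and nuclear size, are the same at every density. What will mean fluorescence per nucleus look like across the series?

The signal begins with lamin A/C, which by assumption has the same amount, conformation and nuclear area throughout. Paraformaldehyde retains the lamina well, and ten minutes is sufficient for a monolayer at any of these densities. An hour in Triton and Tween then opens the membranes. Even at confluence, each cell occupies about 3,200 µm², so the antibody meets a thin, spread layer and has all night to cross a few micrometres. Hindered access is unlikely to matter.

The next question is whether antibody runs out, since antigen per coverslip rises about 24-fold. A confluent 2 cm² coverslip carries about 60,000 cells. At very roughly a few million lamin molecules each, that is around 0.3 pmol of antigen, not all of it accessible. A few hundred microlitres of primary at an illustrative 1 µg/mL supplies about 4 pmol of binding sites. Appreciable dimming would require consumption of a large share of that supply, so it would take a much more dilute primary or a tiny droplet. The JOL-2 concentration is not given, but ordinary staining conditions should leave an excess. A typical secondary at 1:250 is around 8 µg/mL and has a larger margin. Staining one confluent coverslip with several times the volume would check both.

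Finally, the bound fluorescence becomes a mean within each nuclear outline. Equal nuclear size means that the same signal is spread over the same area. Neighbouring nuclei lie roughly 55 µm apart on average even at confluence, so they contribute little stray light, and the secondary-only subtraction removes the remaining general background.

Mean fluorescence per nucleus should therefore be essentially flat from 1,300 to 31,600 cells/cm², with ordinary scatter and no systematic dimming. Dense fields will contain more total fluorescence because they contain more nuclei, but each nucleus should be about equally bright.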